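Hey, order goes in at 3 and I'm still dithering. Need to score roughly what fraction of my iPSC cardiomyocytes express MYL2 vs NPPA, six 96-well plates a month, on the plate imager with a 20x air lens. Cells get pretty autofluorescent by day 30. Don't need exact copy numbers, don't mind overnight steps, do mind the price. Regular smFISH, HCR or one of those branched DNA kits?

Order HCR. Regular smFISH is generally too dim for a 20x air lens in autofluorescent cardiomyocytes, and branched DNA gets expensive at 576 wells a month. Both transcripts are abundant in expressing cells, so you can score whole-cell intensity without resolving spots.

Get split-initiator probe sets with about 20 pairs each, or as many as fit, since both transcripts are short. Put MYL2 on B1 with 647 and NPPA on B2 with 546 or 594, whichever matches your filters. Ask the vendor to avoid cross-reactivity with MYL7 and NPPB, and include both hairpins for each amplifier, plus hybridization, wash and amplification buffers. Leave 488 empty to measure autofluorescence. Buy a pilot quantity today and get a bulk quote for roughly 30 mL each of probe and hairpin working solution a month, assuming 50 µL per well.

For the v3 protocol, fix in 4% formaldehyde for 10 minutes and permeabilize overnight in cold 70% ethanol. Hybridize overnight at 37 °C with 4 nM probes, then amplify overnight at room temperature with 60 nM of each hairpin, snap-cooled separately. Try 20 and 6 nM alongside, as hairpins are a big part of the bill. As little as 6 nM overnight can work in cultured cells and may reduce nonspecific amplification, but check that it's bright enough on your imager. Base the bulk order on the lowest concentration that doesn't lose positive cells. Use black, clear-bottom plates, seal them well and wash gently because these monolayers peel.

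Set cutoffs on each plate using no-probe wells of the same age that still receive hairpins, and check specificity once on undifferentiated iPSCs. NPPA tends to be graded, so keep your cutoff rule consistent. If possible, replate at a fixed, subconfluent density about a week beforehand, since overlapping and binucleate cells distort fractions. If purity varies, add TNNT2 on B3 in a spare channel (488 if necessary) so your denominator is cardiomyocytes.

I'd only switch to branched DNA, such as ViewRNA, if the pilot can't separate positives from background. If price still hurts, MLC2v and proANP antibodies are cheaper, provided protein answers your question.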